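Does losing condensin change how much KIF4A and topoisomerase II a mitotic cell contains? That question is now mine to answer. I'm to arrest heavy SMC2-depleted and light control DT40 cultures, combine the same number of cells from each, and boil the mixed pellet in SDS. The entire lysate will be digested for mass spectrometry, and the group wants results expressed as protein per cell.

SMC2 and mixing by cell count make me pause, because that combination causes trouble when mitotic chromosomes are purified afterward. The depleted chromosomes then seem to have shed nearly half their core histones, and dividing by H4 isn't enough to fix the comparison. For that experiment I'd inspect raw histone ratios and, on seeing a shared drop, isolate separately, match DNA, and confirm balance before normalizing.

But my pellet goes straight into SDS. There is no chromosome purification, and the cell is the very unit we want. Whatever causes the deficit in isolated chromosomes, equal cell numbers are the right basis here. Matching DNA would answer a different question and could hide a real difference per cell.

I'll count carefully, since counting error carries into every ratio. I'll also describe the results as total abundance, because a whole lysate can't say how much protein is bound to chromosomes.

The protocol stands. I'll mix equal counts, lyse them together, and report heavy/light ratios across replicate cultures.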